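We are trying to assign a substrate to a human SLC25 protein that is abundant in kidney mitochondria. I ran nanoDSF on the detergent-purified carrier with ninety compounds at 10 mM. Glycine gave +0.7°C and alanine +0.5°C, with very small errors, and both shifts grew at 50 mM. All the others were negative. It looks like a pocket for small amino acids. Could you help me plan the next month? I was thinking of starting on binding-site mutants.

Hold off on the mutants and spend the month on other carriers. Even at 10 mM, glycine and alanine can stabilize carriers nonspecifically by around half a degree to a degree. That effect can be precise, dose dependent and common to both compounds, and it stands out when a library misses the real substrate.

1. Prepare the ADP/ATP, oxoglutarate and phosphate carriers, using your target's buffer, detergent and lipid as far as possible.
2. Melt all four proteins with no addition and with each amino acid at 10 and 50 mM, repeating with independent preparations.
3. Subtract each protein's own no-addition Tm, then compare the proteins at each dose. Evidence for this effect covers only a handful of carriers, so let these controls set the background in your detergent.
4. If the controls rise about as much as your protein, record that you have no convincing candidate and screen more widely.
5. If yours rises well above them, you have support for binding. Test transport in liposomes, or look for genetic or metabolomic evidence if reconstitution fails.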